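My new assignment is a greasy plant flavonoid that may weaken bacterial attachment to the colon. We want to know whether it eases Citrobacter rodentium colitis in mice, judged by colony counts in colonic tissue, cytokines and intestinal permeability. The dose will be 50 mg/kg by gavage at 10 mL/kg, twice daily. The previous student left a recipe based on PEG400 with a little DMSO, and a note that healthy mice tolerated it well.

That note tells me nothing about whether the recipe treats colitis. Both solvents dampen inflammation, and PEG400 can halt Pseudomonas growth at everyday dosing strengths. Injected together, they can even reduce bacteria in distant organs. If something similar happens here, comparing with untreated mice would flatter the flavonoid, while comparing with vehicle could bury its benefit because the controls are already partly treated.

So I will leave both solvents out. I need 50 divided by 10, or 5 mg/mL, and for gavage a uniform carboxymethylcellulose suspension is a reasonable candidate. I will verify its content and stability.

I am extrapolating from limited evidence with another organism and route, and cellulose derivatives could affect the gut too. First I will follow Citrobacter growth with and without the vehicle at equal nutrient levels, watching for any slowing. Then infected mice will get blank suspension or an equal volume of saline twice daily. I will proceed only if all three readouts move little relative to the improvement I hope to detect, and both groups will stay in the final experiment.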